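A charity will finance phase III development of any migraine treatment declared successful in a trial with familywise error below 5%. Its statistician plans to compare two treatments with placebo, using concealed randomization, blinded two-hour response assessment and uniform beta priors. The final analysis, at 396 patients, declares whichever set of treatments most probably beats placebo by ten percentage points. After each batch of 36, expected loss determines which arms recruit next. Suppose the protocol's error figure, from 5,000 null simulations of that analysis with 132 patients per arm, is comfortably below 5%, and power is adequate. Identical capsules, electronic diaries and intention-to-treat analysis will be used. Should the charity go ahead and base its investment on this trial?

The charity's condition concerns the error rate of the trial that will actually run, so I want to trace what each step does to that rate. Identical capsules, concealed randomization and blinded assessment leave little room for expectation to favor a treatment. Diaries could miss responses, but I see no reason for that to differ by arm under the null. Nor is 5,000 simulations too few, since the uncertainty near 5% is roughly 0.3 percentage points as a standard error.

The uniform priors look harmless with 132 patients per arm. They pull estimates toward 50%, however, which could flatter a sparsely recruited treatment when true response rates are low. That makes me look at what sets the arm sizes.

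The expected-loss step is meant to recruit efficiently, but it also changes the distribution of the final data. If placebo starts badly by chance and then receives few patients, its low estimate may persist and flatter both treatments. Conversely, a lucky treatment might receive more patients and regress toward the truth. The net effect could go either way. The posterior remains valid under this adaptation, but that does not guarantee a frequentist error rate, and simulations with 132 patients per arm omit the adaptation entirely.

Could the ten-point margin provide enough protection anyway? At an illustrative 25% response rate, the standard error of a difference is roughly five points with equal arms. The margin is then only about two standard errors, so modest changes in allocation could matter.

I would not commit the investment on this figure. I would first require simulation of the complete procedure, including every allocation decision, across plausible placebo rates and cases where only one treatment works, with the success rule tightened if needed and power rechecked. I am confident that the present figure does not establish error control, although the adaptive design may well pass.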